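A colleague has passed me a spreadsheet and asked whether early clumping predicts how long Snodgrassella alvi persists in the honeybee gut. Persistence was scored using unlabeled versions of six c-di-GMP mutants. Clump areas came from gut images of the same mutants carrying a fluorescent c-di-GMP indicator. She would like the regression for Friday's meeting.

A quick regression could treat the best clumper as a poor one, because the indicator may break up aggregates in whichever mutant induces it most. That possibility is not well studied, but I can test it. I will request separate bees colonized with constitutive-GFP-only versions, at the same dose and time point, and regress persistence on those areas, keeping zeros. Starting with the brightest mutant, I will retain indicator readings only where clump size, count and tightness match the GFP version. Culture checks cannot substitute, so the regression must wait.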